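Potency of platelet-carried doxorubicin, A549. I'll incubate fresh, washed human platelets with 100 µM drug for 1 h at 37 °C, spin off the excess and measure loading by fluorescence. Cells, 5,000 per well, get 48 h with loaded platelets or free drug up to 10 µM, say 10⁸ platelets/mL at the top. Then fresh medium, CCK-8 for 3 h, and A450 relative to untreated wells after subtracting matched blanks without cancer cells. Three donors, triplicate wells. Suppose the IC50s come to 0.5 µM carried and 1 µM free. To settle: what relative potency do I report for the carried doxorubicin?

I first wonder whether the platelets themselves could be harming the cells. If 10 µM corresponds to 10⁸ platelets/mL, the carried IC50 falls at 5 × 10⁶/mL, or about 100 platelets per seeded cell in a 100 µL well. To explain the shift, they would have to remove roughly a fifth to a quarter of the signal left by 0.5 µM free drug, assuming an ordinary curve slope. Fresh, washed platelets at that density are generally neutral or supportive toward carcinoma cells, so I think that unlikely. Unloaded platelets would confirm it.

Platelets can also reduce CCK-8, and those stuck to cancer cells would escape the blank correction. Near the IC50, though, 5 × 10⁵ platelets amount to roughly 4 nL of cell volume, against roughly 40 nL of A549 cells in an untreated well after growth. Two days of ageing, the medium change and the matched blanks should remove most of that contribution. Any remainder would make the carried drug look slightly weaker.

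Then I consider the dose axis. The stated loading is about 0.1 fmol per platelet, or roughly 10 mM inside, where doxorubicin fluorescence would be quenched. Reading intact platelets could therefore understate the dose and inflate potency. The usual measurement in a diluted lysate or extract, against standards in the same matrix, avoids this, and a twofold error is then unlikely. Drug that leaks out after that measurement still belongs to the dose added.

I would report the carried doxorubicin as about twice as potent as free drug: a free-to-carried IC50 ratio of 2, from 1 µM versus 0.5 µM in doxorubicin equivalents, in A549 cells at 48 h by CCK-8. I would give the interval from the three donor ratios. This describes potency per amount of drug added, without establishing targeting or the route of uptake.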